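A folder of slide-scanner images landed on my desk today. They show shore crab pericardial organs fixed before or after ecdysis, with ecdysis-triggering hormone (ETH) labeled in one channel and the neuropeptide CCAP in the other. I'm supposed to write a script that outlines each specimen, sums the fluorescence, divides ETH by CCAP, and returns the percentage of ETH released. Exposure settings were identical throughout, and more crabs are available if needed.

Each image records whatever someone managed to lift out of a crab, and close to ecdysis that means a glassy organ that falls apart easily. The ETH signal comes chiefly from the anterior and posterior bars next to the branchiocardiac veins, whereas CCAP lights up the ventral trunks too. An incomplete specimen can lack around 95% of its ETH and still look healthy in the CCAP channel. My script would call that secretion, just as an extract assay would.

1. I'll start by overlaying the channels in unquestionably whole specimens. A denominator controls for recovery only when it shares ETH's territory, which rules out total CCAP.
2. The essential addition is an anatomical score for each specimen before any summing. I'll judge the bars with the ETH channel hidden, since otherwise I might reject truly emptied ones. The output will list exclusions by stage and state that values are per organ.
3. I'll compare whole and deliberately trimmed organs of the same stage, previewing the effect by masking the bars digitally. If removal recreates the before-and-after contrast, unscored totals cannot establish depletion.
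4. Then I'll compare complete specimens fixed immediately before and after ecdysis, looking closely for terminals that persist with little ETH. Actual amounts will need extracts of other verified organs. A real decline has yet to be established.
5. To claim release, I'll request finely staged hemolymph. Sampling must catch the rise in active ecdysis, the peak of about 2 nM just before full emergence, and the return to baseline inside two hours. Nonspecific material raises readings, so the signal must co-elute with synthetic ETH on HPLC.
6. Finally, concentration in nM times hemolymph volume in ml gives circulating pmol. I can compare that with the stores for plausibility, though it omits clearance and yields no released fraction.

If the images don't let me judge completeness, I'll return the measured signals, flag that tissue loss may differ by stage, and leave out the percentage column.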